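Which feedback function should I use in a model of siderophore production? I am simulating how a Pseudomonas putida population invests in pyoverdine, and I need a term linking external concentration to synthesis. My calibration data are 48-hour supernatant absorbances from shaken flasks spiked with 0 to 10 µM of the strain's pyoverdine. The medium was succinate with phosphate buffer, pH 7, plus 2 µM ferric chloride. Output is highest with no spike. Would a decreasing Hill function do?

It might fit, but it could give your feedback term the wrong sign. In that medium, ferric chloride leaves unspiked cells hungry for iron, so they start from high production. A spike makes iron accessible, and your curve mixes that relief with any stimulation.

You need calibration data in which the baseline is off. Freshly prepared 2 µM ferrous sulfate can provide that for two shaken days. Fe(II) does oxidize, but the salts still need not act alike, and you can do without a synthetic chelator.

1. In acid-washed glassware, prepare your pH 7 phosphate medium with 4 g/L succinic acid, leaving out iron.
2. Spike in pyoverdine at 0, 1, 2, 5 and 10 µM now, so that it is there to bind iron before any precipitates.
3. Make 1 mM FeSO₄·7H₂O (27.8 mg per 100 mL), filter at 0.2 µm, and add 2 mL per liter straight away. Prepare a parallel ferric series.
4. Use a small inoculum and shake for two days at room temperature.
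5. Calculate net output in µM as supernatant A400/0.019 minus the spike, using a 1 cm path.
6. Require good growth and almost no pigment in unspiked ferrous flasks. The salt effect is known from only one strain and medium, so you may need to titrate to the lowest repressing iron level.
7. Test 1 µM Fe(II) alone. That is what a 1 µM spike leaves unbound, so repression here argues against sequestration as the cause of induction.
8. If you can, try a foreign pyoverdine that you have shown feeds a mutant lacking your strain's own pyoverdine receptor. It controls for iron delivery, whereas an unusable one induces by starvation.

If spikes raise output over the ferrous baseline, model induction and iron repression separately. A plateau at low doses would suggest using the iron-pyoverdine complex as the input. Receptor-mediated feedback would remain an assumption of the model.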